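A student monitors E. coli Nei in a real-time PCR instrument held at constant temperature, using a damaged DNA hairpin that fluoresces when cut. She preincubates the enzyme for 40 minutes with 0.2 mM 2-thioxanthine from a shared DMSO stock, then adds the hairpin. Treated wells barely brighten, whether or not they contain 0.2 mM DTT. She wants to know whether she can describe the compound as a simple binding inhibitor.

Each trace reflects the enzyme still working after preincubation, so accumulated chemical damage and simple binding can look alike.

**1. What could be inhibiting the enzyme?**

It could be a disulfide formed from 2-thioxanthine in DMSO, which can oxidise zinc-finger cysteines. The pure thione is not expected to inhibit at this dose. She should inspect the stock by LC-MS and compare it with fresh reduced compound prepared without DMSO.

**2. Why does the DTT result leave oxidation possible?**

Equimolar thiol may give only about twofold slowing. Surviving enzyme follows exp(−kt), so halving an illustrative rate of 0.2 per minute still leaves only about 2% after 40 minutes. She should test 1 mM TCEP, a fivefold excess, beside DTT.

**3. What would demonstrate the mechanism?**

She should time zinc release at 500 nm, using 5 µM enzyme and 100 µM of the indicator PAR without EDTA, alongside solvent and enzyme-free controls. Release approaching one zinc per enzyme, in step with activity loss, supports oxidation. Non-reducing mass spectrometry should then confirm it, since unfolding or chelation also frees zinc.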